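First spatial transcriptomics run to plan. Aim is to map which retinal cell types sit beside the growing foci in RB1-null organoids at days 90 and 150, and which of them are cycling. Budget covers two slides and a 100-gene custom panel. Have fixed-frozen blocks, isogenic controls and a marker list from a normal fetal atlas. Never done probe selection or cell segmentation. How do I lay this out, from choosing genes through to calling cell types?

I'd use an imaging platform such as Xenium, since identifying neighbors requires single-cell resolution. First confirm fixed-frozen compatibility with your core, check RNA quality, and locate foci by Ki67 staining of nearby sections.

Allocate roughly 60 genes to identity, 15 to cycling and 25 to tumor and stress states. Cover progenitors (VSX2, SOX2), cones (ARR3, RXRG, PDE6H), all photoreceptors (CRX), rods (NRL, NR2E3), ganglion cells (SNCG), horizontal cells (ONECUT1), amacrines (TFAP2A), bipolars (VSX1) and Müller glia (RLBP1), with several markers each. Add MKI67, TOP2A, MCM2, MYCN and CDKN2A. Check candidates against RB1-null organoid single-cell data, because fetal atlases miss tumor states, and drop very abundant transcripts. Tumor cone precursors can express SNCG, GAP43, PROX1 and ONECUT1/2, mimicking cycling ganglion or horizontal cells. RBPMS, POU4F1 and LHX1 may be more specific, but need the same check. The vendor designs the probes.

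Put both genotypes and ages on each slide, aiming for at least three organoids per group, ideally across differentiations. Practice placement on ordinary slides, and run one slide first if affordable.

Use boundary staining for segmentation if available. Otherwise, expand nuclei by only 1 to 2 µm, since crowded cells acquire their neighbors' transcripts. Cluster without cell cycle genes, label by marker combinations, and allow an unassigned category. Call ganglion or horizontal cells only when the same cell lacks a cone signature, labeling double positives separately as cone-like. Test this rule in your controls, since RXRG alone also marks some normal ganglion cells. Then score cycling with several genes, as RB1 loss itself raises E2F targets.

Finally, compare composition and cycling within about 50 µm of foci against distant regions and controls, treating organoids as replicates. Recheck surprising calls using nuclear transcripts alone.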